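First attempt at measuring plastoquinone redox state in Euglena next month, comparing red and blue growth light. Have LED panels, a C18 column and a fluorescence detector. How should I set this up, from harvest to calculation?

I'd use rapid filtration and cold ethyl acetate extraction, then inject each extract with and without borohydride reduction. Only PQH2 fluoresces, so your detector needs the second injection to see the total.

- Grow four cultures per color at matched photon flux, around 50 µmol/m²/s, in the same medium without organic carbon.
- Filter roughly 2 to 5 million cells onto glass fiber under their growth light. Grind immediately in 2 mL of dry-ice-cold ethyl acetate, since seconds of shade shift the pool.
- Spin, re-extract, dry under nitrogen and dissolve in 300 µL ethanol. Inject one half promptly, and treat the other with fresh sodium borohydride at a few millimolar.
- Start with methanol/hexane 17:1 at 1 to 1.5 mL/min, with excitation at 290 nm and emission at 330 nm. Identify the peak with reduced PQ-9, because tocopherol also fluoresces.

The reduced fraction is the untreated area divided by the borohydride area, corrected for dilution. For the photoactive pool, calculate (sample minus oxidized reference)/(reduced reference minus oxidized reference). Prepare these for each culture, using 20 µM DCMU in light for five minutes to oxidize, and 2,000 µmol/m²/s for 15 to 30 seconds to reduce. Report the raw fractions too.

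Practice first on cells spiked with PQH2 to check recovery. If you can borrow a UV detector, measuring oxidized PQ at 255 nm halves your injections.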